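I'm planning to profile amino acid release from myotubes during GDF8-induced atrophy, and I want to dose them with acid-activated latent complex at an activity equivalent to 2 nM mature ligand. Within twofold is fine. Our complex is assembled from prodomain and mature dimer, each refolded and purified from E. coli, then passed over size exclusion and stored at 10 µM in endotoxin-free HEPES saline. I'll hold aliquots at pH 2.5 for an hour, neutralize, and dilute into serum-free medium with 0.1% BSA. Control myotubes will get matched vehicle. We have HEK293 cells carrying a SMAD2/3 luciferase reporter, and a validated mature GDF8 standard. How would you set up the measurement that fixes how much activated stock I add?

You start with 10 µM complex and want the activity of 2 nM ligand, so full activation would mean a 5,000-fold dilution, provided both concentrations count dimers. The proteins came from bacteria, so there is no mammalian TGF-β for the acid to unmask, and size exclusion should have removed most aggregates. A reporter signal can reasonably be assigned to GDF8.

In acid, the prodomain loosens its grip, though perhaps not on every molecule. Incomplete activation does no harm, because you are dosing by activity. On neutralization, the prodomain is still present and could bind again. However, binding need not restore full latency, and any rapid loss will be included in the measurement. Slow loss would matter only if the two cell types received material of different ages.

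Next comes dilution, where the ligand could stick to plastic. Your BSA limits that, and using the same medium for the standard keeps the comparison fair.

Once on cells, leftover latent complex could be activated by proteases, and myotubes may do this differently from HEK293 cells. If the acid has already released a substantial share of the activity, though, there is little room for a twofold surprise. Differences in receptor sensitivity should largely cancel, because you are comparing the same ligand with itself. I see no need for a separate calibration in myotubes.

I would therefore run activated stock beside the mature standard on one reporter plate, using eight threefold dilutions from a nominal 60 nM, in triplicate, in your serum-free BSA medium with matched vehicle. Read luciferase after overnight incubation and fit both curves. Multiply 2 nM by the EC50 of the activated stock divided by that of the standard. A ratio of three, for example, means dosing 6 nM complex, or 0.6 µL per millilitre before correcting for the acid and base added. Confirm that the curves have similar slopes and plateaus, and keep the interval from neutralization to dosing the same for myotubes. I am fairly confident this will land within twofold.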